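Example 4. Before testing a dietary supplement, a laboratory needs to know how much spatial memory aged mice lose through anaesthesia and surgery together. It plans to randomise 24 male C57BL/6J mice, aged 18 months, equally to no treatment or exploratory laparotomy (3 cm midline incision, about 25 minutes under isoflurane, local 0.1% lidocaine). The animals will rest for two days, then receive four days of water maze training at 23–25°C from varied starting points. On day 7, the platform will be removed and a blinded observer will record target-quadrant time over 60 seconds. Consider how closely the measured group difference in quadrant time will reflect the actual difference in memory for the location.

A probe trial measures where a mouse chooses to search. With the platform gone, an animal with no memory of its position spends about 15 of the 60 seconds in the target quadrant, while one that remembers keeps returning there. Varied starting points during training make it depend on room cues to do so.

Abdominal surgery might leave an old mouse swimming more slowly, which would lengthen its time to reach the platform during training. Quadrant time, however, is a share of a fixed period, and speed affects it mainly through the first approach. As a rough estimate, covering 50 cm to the target quadrant takes 2.8 seconds at 18 cm/s and 3.5 seconds if the mouse is 20% slower. That costs less than a second, whereas a substantial memory deficit might take quadrant time from 25 seconds to 18. To mimic this, the mice would have to barely swim or float for long stretches, which is unlikely a week after a simple laparotomy and following four days of swimming.

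The measured difference should therefore closely reflect the difference in memory for the location, within the sampling error of 12 mice per group. Randomisation and blinded scoring allow it to be attributed to anaesthesia and surgery together. The laboratory should report the difference in mean quadrant time with its confidence interval and use that to size the supplement study.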